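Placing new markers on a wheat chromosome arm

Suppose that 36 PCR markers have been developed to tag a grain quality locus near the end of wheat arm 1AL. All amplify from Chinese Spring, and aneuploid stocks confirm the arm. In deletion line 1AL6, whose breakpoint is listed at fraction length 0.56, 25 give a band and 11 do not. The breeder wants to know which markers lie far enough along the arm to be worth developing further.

It is tempting to discard the 25 as proximal. However, a cytological breakpoint describes the shortened chromosome, whereas PCR detects sequence anywhere in the genome. Line 1AL6 retains some markers that are missing from 1AL3, which breaks further out, at 0.61. A band in 1AL6 is therefore compatible with a distal position, and neither replicates nor aneuploid controls will expose the error.

Score every marker on 1AL1 (0.17) and 1AL3, including several known distal markers spread along the arm. Order the lines by breakpoint and check that losses are nested: anything absent from a longer arm must be absent from every shorter one. If a line repeatedly breaks this order, stop using its breakpoint. Then assign bins as follows.

| 1AL1 | 1AL3 | Bin |
|---|---|---|
| Present | Present | Centromere–0.17 |
| Absent | Present | 0.17–0.61 |
| Absent | Absent | 0.61–1.00 |

Meanwhile, treat the 11 as probably distal and keep the 25 as "1AL, bin unresolved". The evidence on 1AL6 is limited and the mechanism unconfirmed, so the nesting check also serves to test your own seed lot.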